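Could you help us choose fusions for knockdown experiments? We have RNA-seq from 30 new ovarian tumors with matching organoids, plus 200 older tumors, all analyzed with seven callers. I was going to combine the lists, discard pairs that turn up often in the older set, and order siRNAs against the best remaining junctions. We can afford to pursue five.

Settle which callers support each pair before ordering. Combined lists can make your best target look commonplace through one program's mistakes, while leaving rare false junctions to consume your budget. Start by requiring three callers within a sample, in both sets. Next, discard pairs meeting that standard in over 10% of older patients, assuming real drivers are much rarer. If a pair recurs in only one program, judge it on the other six. These frequency rules need checking against your confirmed fusions. Then verify the shortlisted junctions by RT-PCR in the organoids and choose five.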